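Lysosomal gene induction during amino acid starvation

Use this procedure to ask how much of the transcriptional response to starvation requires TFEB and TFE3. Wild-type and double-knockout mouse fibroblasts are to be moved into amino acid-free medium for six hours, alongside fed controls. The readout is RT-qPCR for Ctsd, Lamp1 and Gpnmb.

1. Confirm that the stimulus is withdrawal alone. When a treatment must be internalized, these knockouts can hold less of it and so appear unresponsive. Laboratories differ on that finding, so check cellular content whenever you deliver a cargo. Removing amino acids involves no cargo, and there is no load to equalize.

2. Plate both lines to reach similar confluence, and refresh their medium on the same schedule. Crowding and spent medium can shift baseline expression.

3. Rinse twice and add the same batch of starvation medium to both. If serum is included, use dialyzed serum, because ordinary serum supplies free amino acids.

4. Rinse the fed controls likewise and give them that medium with amino acids restored, so that handling is not confused with starvation.

5. Harvest at six hours and normalize to reference genes that stay stable in every condition. Calculate starved over fed expression within each line, since their baselines may differ.

6. Repeat on independent days and compare the fold inductions directly, keeping the treatment identical for both genotypes.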